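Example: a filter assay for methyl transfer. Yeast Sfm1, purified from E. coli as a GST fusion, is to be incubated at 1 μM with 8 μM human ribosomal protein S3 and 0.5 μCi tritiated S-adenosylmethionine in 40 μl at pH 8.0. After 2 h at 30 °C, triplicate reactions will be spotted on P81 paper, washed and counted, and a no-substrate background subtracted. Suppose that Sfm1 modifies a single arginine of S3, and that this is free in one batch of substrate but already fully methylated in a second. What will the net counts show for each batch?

I'll start with the amounts. In 40 μl there are 40 pmol of enzyme and 320 pmol of S3. Assuming a typical specific activity of roughly 15–80 Ci/mmol and no unlabelled carrier, 0.5 μCi is about 6–30 pmol of S-adenosylmethionine, or 1.1 million disintegrations per minute. The donor is therefore limiting, and at most about 2–10% of the free arginines can be labelled.

That means the reaction may level off within two hours, and some donor will also decompose at pH 8.0. This would matter for measuring a rate or counting available sites, but hardly for telling an available site from a blocked one. Transferring just 1% of the label gives about 11,000 disintegrations per minute, or roughly a few thousand counts on paper. Basic S3 should stay on P81 while most free donor washes away.

I also wonder whether GST could impair folding or obstruct substrate binding. It would have to nearly abolish activity to erase the difference, since there is already more enzyme than donor and no need for repeated turnover. A modest slowing is plausible, but I see no reason to expect inactivation, and both batches meet the same enzyme.

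In the fully methylated batch, the only acceptor is occupied by unlabelled methyl. Transfer is effectively irreversible, so tritium will not exchange into that position. Any enzyme self-labelling or donor retained by the paper should largely cancel with the no-substrate background.

I expect clearly positive net counts from the unmethylated batch, roughly thousands to tens of thousands per minute or more depending on activity and counting efficiency, and approximately zero from the fully methylated batch. That zero reflects a lack of available sites, even though the enzyme is active.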